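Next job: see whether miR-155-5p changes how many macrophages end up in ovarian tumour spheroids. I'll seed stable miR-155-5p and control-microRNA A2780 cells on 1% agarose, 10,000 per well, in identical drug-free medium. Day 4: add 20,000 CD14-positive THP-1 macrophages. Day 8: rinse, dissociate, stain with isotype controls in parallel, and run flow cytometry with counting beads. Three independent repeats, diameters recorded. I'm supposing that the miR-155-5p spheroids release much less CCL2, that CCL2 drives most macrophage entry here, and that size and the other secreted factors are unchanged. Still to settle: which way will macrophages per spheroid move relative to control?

Much less CCL2 should mean less recruitment, and so fewer macrophages in the miR-155-5p spheroids. A day 8 count also reflects survival, so could unequal apoptosis undo that? To cancel the drop, macrophages would have to survive substantially better in the miR-155-5p spheroids. Nothing here points that way: both groups get the same macrophages and drug-free medium, matched size implies similar hypoxia, and the other secreted factors are unchanged. Any survival support from CCL2 would favour the controls and widen the gap. The straightforward prediction holds, and I expect fewer bead-normalised CD14-positive macrophages per spheroid with miR-155-5p than with control, mainly because fewer enter.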